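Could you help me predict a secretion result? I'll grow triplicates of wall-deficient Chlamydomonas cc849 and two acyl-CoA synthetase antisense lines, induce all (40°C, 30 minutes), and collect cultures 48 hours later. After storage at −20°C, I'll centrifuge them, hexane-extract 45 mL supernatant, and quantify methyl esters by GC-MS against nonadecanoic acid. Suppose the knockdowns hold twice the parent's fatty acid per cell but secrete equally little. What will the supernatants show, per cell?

Let's start with what spinning down a culture assumes: the cells stay whole and carry their lipid into the pellet. That can work after freezing for organisms with tough walls. Here we have wall-deficient cc849 and its derivatives, frozen at −20°C without cryoprotectant before separation. We should expect extensive rupture, releasing lipid droplets, membrane fragments and fatty acids liberated by lipases. Much of that will stay in the supernatant and enter the hexane. The brief heat shock two days earlier is minor by comparison.

How much leakage would matter? If true secretion were, for illustration, 1% of cellular fatty acid, releasing just 10% would swamp it tenfold, and freezing could easily release more. Equal breakage doesn't cancel, because each knockdown cell spills twice as much. Nonadecanoic acid corrects for analytical recovery but cannot tell us where the lipid came from.

So we expect the knockdown supernatants to show roughly twice the parent's fatty acid per cell, with all three well above true secretion, falsely suggesting that the knockdowns secrete more. To measure secretion, we should gently pellet fresh cultures, clarify the medium, and only then freeze it, checking chlorophyll or a cytosolic enzyme for lysis. Handled that way, all three should read equally low.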